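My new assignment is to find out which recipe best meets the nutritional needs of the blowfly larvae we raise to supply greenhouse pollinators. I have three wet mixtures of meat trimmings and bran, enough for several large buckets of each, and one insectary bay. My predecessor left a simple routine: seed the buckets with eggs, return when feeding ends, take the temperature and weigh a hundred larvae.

Those large buckets of wet, unsterilised food get only one temperature reading. Microbes and feeding larvae both release heat, and each recipe may peak on a different day. Soldier fly diets can drift more than 20 °C apart and still finish level, though I must check the size here. I will log each bucket's core from seeding onward and compare the traces with daily larval weights. Unless the traces stay close all along, I will describe any growth advantage as belonging to the recipe and its rearing conditions together.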